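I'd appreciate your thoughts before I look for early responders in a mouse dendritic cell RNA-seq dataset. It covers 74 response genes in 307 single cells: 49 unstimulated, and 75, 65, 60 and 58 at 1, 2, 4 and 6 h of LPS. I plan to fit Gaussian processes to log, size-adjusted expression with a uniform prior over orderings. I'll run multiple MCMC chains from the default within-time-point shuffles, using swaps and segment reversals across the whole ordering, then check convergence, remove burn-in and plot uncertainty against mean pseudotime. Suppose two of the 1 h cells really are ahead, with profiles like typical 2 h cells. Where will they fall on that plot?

Let's start with what the Gaussian processes need: expression that changes fairly smoothly along one shared trajectory. With 74 LPS response genes, we have a reasonable match. Our prior is uniform, so the posterior places cells by expression, without favouring their capture times.

Could starting within time points keep the groups artificially apart? We would need the chains to be effectively unable to cross those boundaries. But our swaps and reversals span the whole ordering, and moving a cell with a 2 h profile towards similar cells improves the likelihood. The move is only into the neighbouring group, so the starting position should be lost during burn-in. We could also reverse the whole ordering without changing the fit, but we simply orient samples with unstimulated cells first.

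We should therefore find both cells among the 2 h cells, ahead of most of their 1 h peers. That block spans roughly ranks 125–189, or 0.4–0.6 on a rank-scaled axis. Their uncertainty should resemble that of their 2 h neighbours, because the model sees no conflict with their labels. They will stand out when we colour by capture time, with no reason to expect unusually high uncertainty.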